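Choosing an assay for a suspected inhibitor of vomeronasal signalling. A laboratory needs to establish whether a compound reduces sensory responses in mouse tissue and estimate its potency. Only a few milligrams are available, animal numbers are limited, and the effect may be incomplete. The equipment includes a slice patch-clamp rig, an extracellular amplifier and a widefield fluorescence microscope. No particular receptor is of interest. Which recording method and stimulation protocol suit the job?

Use the extracellular amplifier to record the electrovomeronasogram, the field potential at the epithelial surface. It sums many neurons, resolves partial block and can give a whole curve from one organ. Single-cell currents evoked by urine are often only a few picoamps.

1. Expose the sensory epithelium, superfuse with oxygenated saline and place a saline-filled pipette of about 1 MΩ on it. Record DC, filtered at around 20 Hz.

2. Apply pooled urine at 1:100 for 0.5 to 1 s every two minutes until three responses agree. Use equally diluted artificial urine to check for artefacts.

3. Find the range with tenfold steps, then apply five or six cumulative half-log concentrations, about five minutes each, followed by washout. Include the compound in the stimulus and keep DMSO constant at 0.1% or less.

4. Use both organs from four to six mice, including vehicle-only runs to correct for rundown. Fit the apparent IC50 with maximal inhibition left free, treating the mouse as the replicate.

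Local perfusion conserves compound: at a molecular weight of 400, 10 mL of 100 µM takes just 0.4 mg. Freeze the stock in small aliquots.

Calcium imaging is better if you suspect only a subset of neurons is affected, provided the compound doesn't fluoresce.

Patch clamp can also resolve partial block if you stimulate apical neurons with 5 s pulses of 10 nM 17β-estradiol 3,17-disulfate (E1050), which can evoke around 500 pA at −70 mV. That size isn't well established, so confirm it first. Responders are one in ten at best, though imaging may help find them. With few animals, I'd reserve patching for following up the mechanism, including effects on voltage-gated channels.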